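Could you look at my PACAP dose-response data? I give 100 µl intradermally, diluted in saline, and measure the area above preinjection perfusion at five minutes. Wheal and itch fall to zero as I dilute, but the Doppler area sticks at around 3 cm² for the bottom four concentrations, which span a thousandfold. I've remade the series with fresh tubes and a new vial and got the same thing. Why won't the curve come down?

That 3 cm² floor is very probably the response to the injection itself. The needle and a 100 µl saline bleb can provoke an axon reflex flare of about that size, without itch or a wheal. It is still present at five minutes, and comparing with preinjection perfusion counts all of it as PACAP. A real drug effect should change over a thousandfold range, and your fresh series makes a dilution error unlikely.

Saline doesn't flare this much in every setup, so I'd check by giving three or four people saline alone, your lowest concentration and a clearly active one, scanning at baseline and at 2, 5, 10, 15, 30 and 60 minutes. Include an untouched patch too. There are three useful outcomes, with the likeliest first.

1. If saline also gives about 3 cm² and then fades, it's injection trauma. Include a saline site in every session and move your readout to when it has settled, probably 20 to 30 minutes. PACAP's local vasodilation lasts much longer, so it should separate well. Keep the early scan if you also want the spreading flare.

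2. If the untouched patch also registers an area, your threshold is counting noise or drift. Set it at the baseline mean plus two or three standard deviations, support the arm, and allow 20 minutes of acclimatisation.

3. If the lowest concentration clearly exceeds or outlasts saline, there is real activity, since PACAP dilates vessels at doses below those causing wheal or itch. Exclude carryover by using a fresh tip for each dilution and a separate syringe for each dose, then extend the series downwards.

Your existing data are probably usable. Fit the curve with a free lower plateau instead of forcing it through zero, and reanalyse the scans for summed flux above baseline, which can reveal differences that area hides.

If you must keep the five minute readout, have one operator inject 20 to 50 µl slowly through a 30 gauge needle, adjusting concentration to preserve the dose. Expect a smaller floor, and judge each dose against saline.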